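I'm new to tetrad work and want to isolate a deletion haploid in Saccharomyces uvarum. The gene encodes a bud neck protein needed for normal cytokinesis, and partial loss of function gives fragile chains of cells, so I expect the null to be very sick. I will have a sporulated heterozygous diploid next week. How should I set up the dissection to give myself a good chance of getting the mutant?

Best answer: Divide the first dissection between two media. It is tempting to use only YPD, but rich medium isn't always kindest to a sick mutant. In the W303 strain of S. cerevisiae, spores lacking the cytokinesis gene HOF1 can all die on YPD at 25 °C while most grow on synthetic glucose medium. For your species and gene that is only a possibility, so compare the two directly.

From a single sporulation, dissect about ten tetrads onto YPD and ten onto synthetic medium with 2% glucose and whatever supplements your strain requires. Leave them at 25 °C for up to a week. Genotype the survivors, then compare the number and size of mutant colonies with those of their wild-type sisters on each medium. The extra plate costs far less than wrongly calling the gene essential.

If recovery is better on synthetic medium, use it for both dissection and upkeep. If YPD matches or beats it, use YPD. If you get no mutants on either, lower the temperature first, and then turn to a covering plasmid or a conditional allele.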